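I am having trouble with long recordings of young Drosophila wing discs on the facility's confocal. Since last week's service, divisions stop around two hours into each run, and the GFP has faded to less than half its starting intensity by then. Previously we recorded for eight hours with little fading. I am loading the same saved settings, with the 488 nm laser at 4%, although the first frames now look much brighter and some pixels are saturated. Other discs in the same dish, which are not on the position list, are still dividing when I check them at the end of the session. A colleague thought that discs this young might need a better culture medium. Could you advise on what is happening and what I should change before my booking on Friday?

This is almost certainly phototoxicity because more 488 nm light is reaching the sample since the service. The 4% setting is only a fraction of the available output, so a realigned or replaced laser or fibre can deliver much more at the same value. That explains the brighter first frames, faster bleaching and arrest. The unimaged discs are still dividing in the same dish, so your medium is fine.

Before Friday, ask the facility what was changed and whether they have power readings from before the service. If so, have them measure at your objective and find the percentage that gives your old power in microwatts. Otherwise, image a fresh disc of the same genotype with the old detector settings and reduce the laser until its intensity matches the first frames of a good recording. I would start at 1% and work from there. Lowering the gain would remove the saturation but leave the damage unchanged.

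Also compare the metadata from an old and a new run, in case the saved settings now load differently. Check dwell time, averaging, zoom, pinhole, z-spacing and interval, and make sure no additional laser, especially 405 nm, is on. If the laser is unstable at very low percentages, ask about a neutral density filter or a low-power mode.

If you can, run a three-hour test beforehand, or use the start of Friday's booking. Image some discs at the matched power and some at half that, and leave a few unimaged. You want divisions continuing well past two hours, with little fading. If they still stop, reduce the dose further by dropping averaging, taking fewer slices or lengthening the interval, bearing in mind that you need a stack about every five minutes to catch divisions reliably.

Exclude the recordings made since the service from your analysis, including their first two hours, and note the measured power so that you can restore it after the next one.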